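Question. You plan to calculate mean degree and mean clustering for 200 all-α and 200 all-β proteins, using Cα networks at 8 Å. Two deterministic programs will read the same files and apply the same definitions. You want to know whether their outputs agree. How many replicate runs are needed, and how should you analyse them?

Model answer. Distances are being thresholded and then averaged, which can conceal differences between groups. At 8 Å these two classes overlap, probably because both form many triangles, whereas they separate in a narrow window near 5.5 Å.

That loss requires a comparison between classes, and there is none here. Each protein is compared with itself, and correct programs must agree however much the classes overlap.

Keep 8 Å and run each program once per file, since deterministic repeats add nothing. Subtract the paired outputs, require identical link counts and averages that match within rounding error, and inspect any file that disagrees.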